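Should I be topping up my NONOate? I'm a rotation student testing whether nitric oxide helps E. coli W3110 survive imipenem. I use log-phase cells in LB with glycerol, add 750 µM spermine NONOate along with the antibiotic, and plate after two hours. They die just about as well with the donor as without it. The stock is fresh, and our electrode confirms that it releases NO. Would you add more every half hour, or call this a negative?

Adding more donor is the usual move, but it leaves the likeliest cause untouched, which is your broth. Well-fed E. coli seems able to preserve its proton motive force under NO, and so stays killable. Your electrode can't tell you about that.

Grow and challenge the cells in M9 with 0.4% glucose, still at 750 µM, beside LB cultures of similar density and aeration. Keep no-addition and single-agent controls, and verify good imipenem killing in both. Divide final by starting CFU, then take log10 of the ratio of combined to imipenem-only survival. A value of 1 means tenfold protection.

For a positive control, uncouple with about 50 µM CCCP, checking that it doesn't kill alone. Also stain with 1 µM DiSC3(5) after 15 minutes of NO, in amino acid buffer for LB cells and glucose buffer for M9 cells. Compare the brightening with untreated and depolarized samples.

If only CCCP rescues, then look into dose, decay and detoxification. The medium effect hasn't been widely replicated, so use several independent cultures.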